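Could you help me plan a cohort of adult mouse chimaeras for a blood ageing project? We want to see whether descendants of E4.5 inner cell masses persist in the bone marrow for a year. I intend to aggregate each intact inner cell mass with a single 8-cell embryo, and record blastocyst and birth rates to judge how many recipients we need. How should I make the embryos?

Ordinarily you would let the partners touch at random, but that wastes late donors. Wherever epiblast contacts the host, endoderm is left covering the outside, and the malformed blastocyst can implant but won't give you a pup.

Choose donors whose endoderm fluoresces, such as Pdgfra-H2B-GFP, cultured for a day from E3.5. Working at a fluorescence stereomicroscope, rotate each inner cell mass until its bright side rests on the blastomeres. Expect only about one in ten to miss becoming a normal blastocyst. Build the whole cohort this way, and count births rather than implantations.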